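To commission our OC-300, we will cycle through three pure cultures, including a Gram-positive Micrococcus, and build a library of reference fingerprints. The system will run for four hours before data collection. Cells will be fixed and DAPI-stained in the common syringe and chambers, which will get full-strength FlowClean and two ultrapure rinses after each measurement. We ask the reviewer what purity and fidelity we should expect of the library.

Unstable early counts would ordinarily be my first query, but your four-hour lead time deals with them. My concern is the short passage from an aggressive wash to a delicate preparation on the same surfaces. Rinsing removes only a proportion of what is there, so the more concentrated the cleaner, the more remains to act on the incoming sample.

FlowClean's protease and detergent probably persist in this way, since both full-strength and 10% solutions can deform DAPI patterns despite two rinses. Your library could therefore record damaged cells as the standard for each species. It wouldn't be especially pure, either. Although one wouldn't guess it, neat cleaner leaves several percent of the previous sample behind, much as water does.

I recommend rewriting the wash as one volume of FlowClean to 99 of ultrapure water, applied to every sample-contacting surface before the two rinses. State an expected carryover of 1–4%, and don't promise anything like 0.1%. Because the benefit varies by species, measure it separately for each culture, using about ten alternations with water blanks. Admit a fingerprint to the library only when its main populations match those of a manually prepared sample.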